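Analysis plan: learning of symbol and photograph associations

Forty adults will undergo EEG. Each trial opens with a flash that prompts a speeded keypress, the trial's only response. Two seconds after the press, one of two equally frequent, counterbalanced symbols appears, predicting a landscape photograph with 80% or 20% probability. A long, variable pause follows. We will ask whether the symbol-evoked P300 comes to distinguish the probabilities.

The keypress is over before the symbol appears. When cues announce speeded targets, their P300 can reflect trial-by-trial response preparation, which calls for matching response times and contrasting fast with slow trials. Our symbols announce nothing that requires action, so neither step applies.

We will calculate each participant's high-minus-low parieto-occipital amplitude at 300–600 ms, before photograph onset, and report the group mean and confidence interval. Because evidence on this component's meaning is mixed, the analyst should check the result against a closing forced-choice test.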